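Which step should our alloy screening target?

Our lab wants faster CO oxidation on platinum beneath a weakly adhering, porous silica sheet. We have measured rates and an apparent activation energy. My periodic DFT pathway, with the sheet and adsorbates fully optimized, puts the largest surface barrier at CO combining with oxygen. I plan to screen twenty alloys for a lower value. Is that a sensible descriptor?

Best answer: You can't tell yet. Full optimization lets the sheet slide to suit every intermediate, which a real sheet anchored elsewhere may not do. That freedom can alter a barrier by upwards of half an electronvolt, enough to reorder your steps.

Keep your results as one limit and note how far the silica moved. For the other, rebuild every state from the optimized starting structure, locking x and y for all film atoms and leaving z free. Let the adsorbates and top metal layers relax, and rerun the nudged elastic bands. Pinning can raise some barriers and lower others, so a constant correction won't work.

Add CO and oxygen entry and CO₂ escape through each film layer to both sets. Build two separate kinetic models using k = (k_BT/h) exp(−ΔG‡/k_BT), with site area and pressure factors, and compare them with your measurements.

Now multiply each step's forward and reverse constants by the same factor. Screen on your descriptor if that step controls the rate in both models. If entry controls it, work on the pores. If the models disagree, retain both candidate steps.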